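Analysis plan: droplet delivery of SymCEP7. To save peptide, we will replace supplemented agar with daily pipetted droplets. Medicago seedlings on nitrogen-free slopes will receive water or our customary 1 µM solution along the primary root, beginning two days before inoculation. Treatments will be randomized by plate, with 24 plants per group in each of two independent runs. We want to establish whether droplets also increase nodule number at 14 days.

We will retain 1 µM. That concentration becomes inhibitory when applied to cotyledon petioles, probably because shoot delivery bypasses the root endodermis. Our droplets land on the root, so the barrier remains and the usual dose and two-day pretreatment apply. No low-dose series is required.

Day-14 counts will be analysed with a negative binomial model, with treatment and run as fixed effects and plate as a random effect. We expect an increase and will report the peptide-to-water ratio, its 95% confidence interval and a two-sided test.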